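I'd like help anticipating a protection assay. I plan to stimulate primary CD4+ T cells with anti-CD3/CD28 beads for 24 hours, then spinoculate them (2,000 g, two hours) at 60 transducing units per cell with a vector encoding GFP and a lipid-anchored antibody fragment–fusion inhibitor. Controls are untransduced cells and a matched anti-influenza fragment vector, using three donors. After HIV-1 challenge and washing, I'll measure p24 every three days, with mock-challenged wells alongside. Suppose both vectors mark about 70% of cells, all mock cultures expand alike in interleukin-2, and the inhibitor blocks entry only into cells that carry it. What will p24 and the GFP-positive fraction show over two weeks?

Expect p24 to be substantially lower in the inhibitor cultures, though still detectable, while their GFP-positive fraction climbs from 70%, possibly to 90% or more. Both controls should produce abundant p24, and GFP should stay near 70% in the control-vector and mock-challenged transduced cultures.

The unmarked 30% can still support infection, but spread is slower with fewer targets. As those cells die, protected cells keep dividing and take over, so p24 may level off or fall. Damage from transduction or the inhibitor is an unlikely explanation for low p24, because the control vector shares the procedure and all mock cultures expand alike. Reduced p24 with challenge-dependent GFP enrichment would indicate real protection.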